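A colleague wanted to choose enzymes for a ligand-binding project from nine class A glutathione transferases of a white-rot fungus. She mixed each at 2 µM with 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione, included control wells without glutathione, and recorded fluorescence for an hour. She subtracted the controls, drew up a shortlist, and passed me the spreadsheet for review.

Most people would start with the same subtraction, assuming that these enzymes need glutathione. Yet they can slowly split this ester alone, and glutathione boosts some while silencing others. Her controls may therefore contain the very activity she needs.

She should compare each condition's initial slope with its own enzyme-free blank, because glutathione also splits the ester. Any isoform clearly above either blank belongs on the shortlist. After checking a mock purification for contaminating esterase, she can measure ligand binding by inhibition without glutathione, where the silenced isoforms are promising candidates.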